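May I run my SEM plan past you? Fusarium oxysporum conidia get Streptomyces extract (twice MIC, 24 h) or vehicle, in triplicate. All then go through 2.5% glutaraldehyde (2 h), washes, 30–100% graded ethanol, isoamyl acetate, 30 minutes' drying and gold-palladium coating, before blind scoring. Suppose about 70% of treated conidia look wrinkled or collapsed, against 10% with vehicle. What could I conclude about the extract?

You could conclude that the extract, at twice its MIC for 24 hours, structurally damages the conidia, leaving most of them wrinkled or collapsed under SEM.

I do pause at the preparation, since dehydration and drying can crumple cells by themselves. But your vehicle conidia go through the same fixative, solvents and drying, and only about 10% look that way. That figure already includes both processing damage and any naturally poor spores. To get 70% from handling alone, the treated samples would need consistently harsher processing across the triplicates, and nothing in your plan suggests that. Blind scoring also keeps your expectations out of the counts. Could treated conidia be weakened first and only collapse as they dry? Yes, but that weakness would still be an effect of the extract.

So I'd go ahead, and report the percentages for each replicate with representative images. A gap of about 60 percentage points is convincing, and the appearance fits compromised wall or membrane integrity, though it doesn't identify the extract's primary target.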